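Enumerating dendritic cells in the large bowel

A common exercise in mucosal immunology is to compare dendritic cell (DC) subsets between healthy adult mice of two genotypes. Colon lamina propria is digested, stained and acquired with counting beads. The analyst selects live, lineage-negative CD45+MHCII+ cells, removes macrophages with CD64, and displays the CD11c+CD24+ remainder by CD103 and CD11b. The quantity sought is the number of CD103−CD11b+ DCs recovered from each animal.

Some colonic macrophages carry MHCII, CD11c, CD11b and CD24 while lacking CD64, F4/80, CD88 and CX3CR1, so they pass for DCs. They express CD14, but so does a genuine DC subset, and together the two fill about 30% of the CD103−CD11b+ gate. CD64 exclusion therefore overcounts DCs, and CD14 exclusion undercounts them.

The remedy is to read CD14 together with CD26. Exclude Ly6C+, CD64+ and CD88+ cells, keeping CD14 in its own channel, and proceed to the usual CD103−CD11b+ gate. Display CD14 against CD26, placing boundaries with staining controls and two internal references: CD103+ DCs are CD14−CD26+, and conventional macrophages are CD14+CD26−. Within the gate, CD14−CD26+ events are conventional DCs, CD14+CD26+ events are colon-specific DCs, and CD14+CD26− events are atypical macrophages.

For each animal, using matched colon regions, calculate:

Recovered DCs = parent gate count × combined fraction in the two CD26+ gates.

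These assignments derive from a single laboratory and are untested in inflammation. They can be checked by sorting, since the macrophages should be vacuolated and strongly phagocytic.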